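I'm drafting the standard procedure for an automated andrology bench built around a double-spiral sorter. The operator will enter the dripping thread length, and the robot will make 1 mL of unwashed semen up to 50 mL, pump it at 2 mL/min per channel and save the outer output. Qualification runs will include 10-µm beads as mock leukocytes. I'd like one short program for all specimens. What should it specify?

Highly viscous semen carries most 10-µm beads into the sperm output on pass one, even diluted 50-fold, while sperm sort normally. Your program therefore needs a branch.

For threads over 4 cm, specify four passes, returning outer output to the inlet and sending inner output to waste. Disable early aborts, since separation recovers after one or two passes, and keep dead volume below the roughly 3 mL remaining. Try this loop for 2–4 cm threads, verifying bead removal. Shorter threads need one pass. Qualify every branch on both bead carryover and sperm recovery.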